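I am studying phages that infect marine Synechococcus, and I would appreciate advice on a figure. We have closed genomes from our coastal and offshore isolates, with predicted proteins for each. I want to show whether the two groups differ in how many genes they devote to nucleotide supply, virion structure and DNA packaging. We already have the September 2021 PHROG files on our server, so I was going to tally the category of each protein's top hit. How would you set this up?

Check the names before you tally them. A top hit tells you which family a protein resembles, but a wrongly named family will be miscounted in every genome carrying it. If it is commoner offshore, you could attribute a habitat difference to the wrong process.

Begin with HHblits profiles built against UniRef30, and assign PHROG families at 80% probability or higher and an E-value no greater than 1e-4.

Next, go through each genome for jobs that should occur once but appear twice. Where there are two small terminases, the one next to the large subunit is the better candidate, and the other needs explaining.

Then search pdb70 with all the profiles. Including the confidently named proteins matters most, because restricting the search to unknowns can never expose a bad name. Examine hits above 80% probability with E-values below 1e-3, and avoid transferring a full function from one small aligned domain.

Now compare the candidate functions with the adjacent genes. If the fold and the local pathway agree on something new, change the name and category, whatever the PHROG score. Retain names that fit, and count conflicting or uninformative cases as uncertain. An odd location is not enough, since phages often exchange and rearrange genes.

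Your release contains a likely error involving two of your categories. It calls phrog_800 a small terminase, but kutterviruses encode that protein among nucleotide metabolism genes, remote from their terminase pair, and it matches deoxynucleoside kinase structures. It probably belongs under nucleotide supply. This is a computational inference from closely related phages, so assess any cyanophage members yourself. It also gives no estimate of how many other labels are wrong.

Before plotting, confirm that each reassigned gene has similar neighbors in related phages and that no genome has lost an essential role. Shared labels are not confirmation. Publish the original names, release and supporting evidence alongside your putative replacements.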